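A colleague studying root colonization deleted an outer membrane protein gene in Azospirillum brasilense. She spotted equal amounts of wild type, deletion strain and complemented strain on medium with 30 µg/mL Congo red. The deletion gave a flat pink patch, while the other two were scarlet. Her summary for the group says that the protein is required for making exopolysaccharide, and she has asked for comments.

The photographs support a description of the patch, but its cause is still open. Losing an outer membrane protein can make ordinary staining doses of Congo red inhibitory, leaving fewer cells and less material to color. Putting the gene back would cure that just as it would cure a polysaccharide defect.

The most useful addition is a survival measurement. She should spread tenfold dilutions of all three strains on her medium with and without dye, in three replicates, and divide each titer on dye by the matching plain titer. The wild type's ratio divided by the mutant's gives fold sensitivity.

She also needs independent stains. Calcofluor white at 50 µg/mL and trypan blue at 20 µg/mL, on separate plates, are starting points. They come from limited experience in another species, so she must confirm that her strains grow alike, the wild type stains and a known nonproducer stains poorly.

Weak staining with both, despite good growth, would support reduced exopolysaccharide. Normal staining with poor Congo red survival would mean dye sensitivity without a detectable polysaccharide defect.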